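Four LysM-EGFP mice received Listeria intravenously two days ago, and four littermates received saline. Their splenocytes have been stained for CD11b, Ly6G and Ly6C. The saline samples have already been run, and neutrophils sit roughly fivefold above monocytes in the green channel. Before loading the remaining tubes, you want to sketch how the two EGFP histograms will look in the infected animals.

A cell's green signal comes from EGFP made under the lysozyme promoter, whose activity depends on maturity and activation as well as lineage. Write the resting medians as N for neutrophils and M for monocytes, so that N/M is about 5.

Infection activates cells and recruits new ones, multiplying these medians by factors a and b. The ratio becomes R = aN/(bM), or about 5a/b. Drawing two broader peaks that remain fivefold apart therefore assumes a = b, which nothing guarantees. Dimmer incoming neutrophils would lower a, and brighter monocytes would raise b.

The algebra allows the gap to close, and in established splenic Listeria infection the two populations do reach similar levels. **Sketch two nearly coincident histograms, with R near one.**

The evidence is too limited to give an exact overlap, so test the sketch with your tubes. Keeping the settings unchanged, gate CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes. Calculate R for each mouse. Then divide each population's median by its saline baseline to estimate a and b, which tell you which peak moved.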